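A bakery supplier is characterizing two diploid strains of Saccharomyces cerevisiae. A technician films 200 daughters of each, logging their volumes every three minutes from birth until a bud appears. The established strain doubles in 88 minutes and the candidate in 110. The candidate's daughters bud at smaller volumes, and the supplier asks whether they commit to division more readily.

**1. How does a daughter arrive at its budding volume?**
It grows while it waits: V_bud = V_birth × exp(μT), with specific growth rate μ and G1 duration T. At doubling times of 86–124 minutes, T depends on birth size but barely on μ.

**2. Why are the smaller volumes inconclusive?**
With identical timing, the candidate would still gain a fifth less log volume.

**3. What should the technician calculate?**
Within shared birth-size bins, take candidate minus established median G1 minutes, then average. Only a shortening beyond replicate variation suggests earlier commitment.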